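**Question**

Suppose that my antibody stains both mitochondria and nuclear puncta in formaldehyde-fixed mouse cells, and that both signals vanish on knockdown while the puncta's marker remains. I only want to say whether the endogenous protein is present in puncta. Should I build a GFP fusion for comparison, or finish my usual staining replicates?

**Best answer**

Detecting something inside a dense assembly does invite undercounting, since covered sites bind no probe. Amyloid fibrils formed with certain polymers barely brighten their dye, possibly because they are coated. Similarly, an antibody can work in mitochondria and miss nuclear puncta, so a negative needs testing on puncta containing a fluorescent version of the target.

But your result would be positive, and the knockdown ties it to your protein. Some epitopes may well be hidden, yet exposing them would only add signal, leaving your answer unchanged.

Finish the usual replicates and skip the fusion. Image control and knockdown cells with matching settings, show the marker alongside, and report that the protein is present in puncta.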